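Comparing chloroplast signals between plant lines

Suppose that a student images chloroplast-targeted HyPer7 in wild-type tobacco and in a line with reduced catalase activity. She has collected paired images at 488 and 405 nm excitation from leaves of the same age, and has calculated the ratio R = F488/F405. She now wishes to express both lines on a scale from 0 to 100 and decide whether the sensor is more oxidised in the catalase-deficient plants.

Such ratios reflect a balance between the sensor's oxidation by peroxide and its reduction by the cell. A calibrating reagent acts on that whole system. Where redox balance is altered, the reductant DTT can raise R, probably by provoking peroxide production.

Calibrating each line against its own DTT reading can therefore mislead. The index is 100 × (R − Rmin)/(Rmax − Rmin). With illustrative values of R = 1.2 and Rmax = 3, a floor of 0.75 gives 20, whereas a false floor of 1.5 gives −20.

The reversal is established only narrowly, so test each line with 10 mM DTT against mock at three minutes. Reject DTT unless R falls. Separately, test chloroplast-targeted ascorbate peroxidase against an enzyme-free control, and take Rmin from the treatment that reproducibly lowers R most. Never combine them.

Measure Rmax at three minutes with 10 mM peroxide and no added enzyme, confirming saturation. If either line lacks a floor, use explicitly wild-type-referenced endpoints for both, provided that their maxima agree. Otherwise, divide by wild-type mock. Genuine differences should also show in raw ratios.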